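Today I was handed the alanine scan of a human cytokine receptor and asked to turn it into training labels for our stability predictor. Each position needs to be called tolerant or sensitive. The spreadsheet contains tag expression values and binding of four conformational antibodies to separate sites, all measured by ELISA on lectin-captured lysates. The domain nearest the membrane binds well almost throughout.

Ordinarily I would label every good binder tolerant, but that could teach the model an effect of sample preparation. Many of those mutants might look misfolded while still associated with membranes. I need flow cytometry on fixed, permeabilized cells, especially for the apparent passes. For adequately expressed mutants, I will apply one flag to both datasets: all four antibodies below half of wild type, after subtracting mock. Only mutants retaining binding in both get labeled tolerant, and conflicts stay unlabeled. How often formats disagree is poorly established, so I will compare each domain myself.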